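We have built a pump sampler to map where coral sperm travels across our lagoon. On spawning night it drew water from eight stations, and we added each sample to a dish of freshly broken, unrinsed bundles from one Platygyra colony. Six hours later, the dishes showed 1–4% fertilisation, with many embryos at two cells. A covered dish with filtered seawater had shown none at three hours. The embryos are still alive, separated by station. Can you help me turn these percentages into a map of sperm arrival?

Hold off on the map, because these counts could arise without any lagoon sperm. Unrinsed bundles brought the donor's sperm into every dish, and Platygyra can fertilise itself. First cleavage takes one to two hours, so two-cell embryos at six hours were fertilised around hour four or five. That suggests delayed selfing, which your control was read too early to catch.

Rear the larvae to about 36 hours, keeping stations apart. Sample the donor and nearby gravid colonies, and genotype everything at several hundred SNPs. Run paternity assignment with the donor as a possible father, allowing for typing errors and unsampled sires. Selfed larvae will have only her alleles and about half her heterozygous loci, while outside sperm contributes alleles she lacks.

For each station, map total fertilisation multiplied by the proportion of larvae with an outside father. Mark stations without genotypes as unconfirmed.

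Evidence for the delay is thin, so next time check it by reading sealed controls at both three and six hours. Even blank controls will not replace genotyping.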